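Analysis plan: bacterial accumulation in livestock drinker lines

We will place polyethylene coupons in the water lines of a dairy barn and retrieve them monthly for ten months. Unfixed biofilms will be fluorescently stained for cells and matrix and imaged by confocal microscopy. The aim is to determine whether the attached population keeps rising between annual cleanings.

Growth would usually be read from biovolume, which can stall while cells increase. This mismatch, together with hollow-looking clusters, is known on PVC in one chloraminated supply, and we will check for it on polyethylene. Incomplete staining and lagging matrix are both unproven explanations.

Each coupon will therefore be halved. One half will be imaged. The other will be sonicated and scraped into filtered, dechlorinated water for intracellular ATP and flow cytometry of total and intact cells. Rising counts and ATP per area will be classed as growth, whatever biovolume does.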